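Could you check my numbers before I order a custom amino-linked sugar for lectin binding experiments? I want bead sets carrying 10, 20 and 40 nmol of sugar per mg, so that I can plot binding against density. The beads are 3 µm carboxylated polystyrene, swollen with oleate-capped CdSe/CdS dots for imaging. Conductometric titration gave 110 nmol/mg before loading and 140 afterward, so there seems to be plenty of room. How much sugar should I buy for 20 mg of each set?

Hold the order until you know that those densities are reachable. Your 140 nmol/mg counts groups accessible to protons, and even plain beads couple only a fraction of those. The dots also lodge at the surface, where they probably tie up carboxyls while their oleate adds to the titration. Provisionally, expect about a third of what your unloaded beads can couple. All three sets could saturate at similar densities, giving a flat plot that you would wrongly attribute to the lectin.

The evidence for that fraction is narrow, so obtain your own value.

1. Set up replicate 5 mg portions of loaded, unloaded and solvent-only swollen beads, with matching no-EDC controls.
2. Give them one hour in pH 5 MES with excess EDC/sulfo-NHS.
3. Incubate overnight in pH 8 phosphate with the pyridyl disulfide amine N-APPA, using increasing doses to confirm a plateau.
4. Remove unbound reporter by washing, and cleave the bound reporter for 45 minutes in about 4 mM TCEP.
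5. Spin down the beads, combine the supernatant with two washes, and measure the liberated 2-thiopyridone at 343 nm.
6. Find the capacity from C = 10⁶AV/(εlm), in nmol/mg. Here A is absorbance minus the blank, V is the combined volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is the path in cm and m is the mass in mg.

Now drop any target above C for the loaded beads, and space the new targets below it, since your sugar may reach fewer sites than the reporter. Each set needs 20 mg times its target density in bound sugar. Divide that by the fraction of input that attaches in a small pilot, then add up the three sets to size the order. Use measured sugar densities on the final plot.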